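What else disappears when you leave out a reagent? Acid and base fed into a shallow well can switch a surfactant on and off, and the resulting vortices seem to be its work. Yet they form even when a surfactant ingredient is missing, possibly through buoyancy. Simply stopping the feeds would never reveal that.

In flow cytometry, cultured mast cells bind antibodies regardless of specificity. A control tube that omits the lineage antibodies cannot show this sticking, so the cells are counted as other blood types. In each case, the control removes more than the property being tested.

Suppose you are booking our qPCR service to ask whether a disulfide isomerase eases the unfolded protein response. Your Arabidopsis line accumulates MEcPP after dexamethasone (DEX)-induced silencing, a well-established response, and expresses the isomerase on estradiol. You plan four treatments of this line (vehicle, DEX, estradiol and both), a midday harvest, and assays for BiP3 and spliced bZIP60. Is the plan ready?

Leaving out estradiol removes both a protein and a chemical exposure, so any action of the chemical is assigned to the protein. Like the feeds or the antibodies, estradiol has effects beyond its intended job. It can lower these MEcPP-triggered markers in plants lacking the inducible transgene, making an inactive isomerase look protective. Normal silencing and MEcPP levels won't warn you.

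Please revise before sowing. Replace the two unstressed groups with the parental silencing line, given DEX plus vehicle or DEX plus estradiol. Treat both lines together after germination, using the lowest dose and shortest exposure that reliably induce the protein. We will then test whether estradiol changes the markers more in your isomerase line than in its parent.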